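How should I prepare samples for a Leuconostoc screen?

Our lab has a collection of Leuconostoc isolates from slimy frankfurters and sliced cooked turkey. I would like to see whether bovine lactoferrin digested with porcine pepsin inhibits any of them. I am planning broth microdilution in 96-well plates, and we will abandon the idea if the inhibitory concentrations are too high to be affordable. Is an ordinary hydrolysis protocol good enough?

Change the last step if it calls for 80 °C for 15 minutes. With a strain of Latilactobacillus sakei, another meat bacterium, that ending gives about one twentieth of the potency you get by raising the pH. Whether Leuconostoc responds the same way is an open question, but such a difference could decide your cost estimate.

Use 5% (w/v) lactoferrin and pepsin at 3% of its mass, at pH 3.0 and 37 °C for 4 hours. Finish by slowly titrating to pH 8.0 with 1 M NaOH. Include intact lactoferrin in the screen, since the digest is weaker than the undigested protein against some bacteria.

To learn whether heating is acceptable, heat half of a digest, cool it, and bring it to the same pH, salt and volume as the titrated half. Compare inhibitory concentrations over independent batches, verifying that the unheated half works and an enzyme and salt blank does not. Accept heating for an isolate if results stay within twofold, and reject it if you need at least quadruple the dose.

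Make your affordability decision using the unheated digest.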